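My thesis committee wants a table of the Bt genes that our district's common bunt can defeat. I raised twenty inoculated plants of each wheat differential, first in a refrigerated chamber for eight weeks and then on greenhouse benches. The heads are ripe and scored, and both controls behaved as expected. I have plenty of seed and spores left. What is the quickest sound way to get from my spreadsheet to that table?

Most people would mark every line above 10% bunted heads as defeated. However, that is a field threshold. Lengthy refrigeration followed by bench growth can carry several effective genes over it while the controls look fine.

Label those lines "unconfirmed." Sow the whole set outside in autumn with the same spores, in replicated, randomized plots, for two seasons. Enter "defeated" only where field incidence repeatedly exceeds 10%, and trust passes only when at least half the susceptible control's heads are bunted. Do not rescale your bench scores, because genes shift by different amounts.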